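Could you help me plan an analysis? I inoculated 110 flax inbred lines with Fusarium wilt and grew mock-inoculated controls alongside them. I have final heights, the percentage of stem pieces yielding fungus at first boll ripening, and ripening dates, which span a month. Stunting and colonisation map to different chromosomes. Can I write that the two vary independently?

Claiming independence from the map would overlook that both traits may follow development time. Calculate each line's inoculated-to-control height ratio (H), colonisation (C) and days to ripening in controls (D). Development alone predicts r(H,C) = r(H,D) × r(C,D). If slow lines are both more stunted and less colonised, as can happen in Verticillium-infected Arabidopsis, the product is positive, and your healthiest-looking lines will tend to carry more fungus. Flax may behave differently, so estimate both correlations yourself and compare their product with the observed r(H,C) before writing that sentence.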